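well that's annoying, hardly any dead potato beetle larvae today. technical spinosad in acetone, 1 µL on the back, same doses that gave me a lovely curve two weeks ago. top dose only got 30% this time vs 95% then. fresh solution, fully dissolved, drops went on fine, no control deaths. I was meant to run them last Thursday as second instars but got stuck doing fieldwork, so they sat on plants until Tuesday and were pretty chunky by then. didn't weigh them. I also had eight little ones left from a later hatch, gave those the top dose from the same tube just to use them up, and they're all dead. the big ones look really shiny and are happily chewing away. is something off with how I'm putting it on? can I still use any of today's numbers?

Your application sounds fine, and the larvae almost certainly just outgrew the dose. Five extra days probably made them late third or fourth instars, several times heavier, so each got much less spinosad per milligram. Older larvae can also be more tolerant weight for weight. Eight is a small sample, but killing all the little ones from the same tube argues strongly against a bad solution or technique. The shine is probably just normal stretched cuticle.

Keep today's numbers as a separate result for older larvae, but don't pool them with the earlier curve or fit an LD50, since you only reached 30%. If you still have the controls, weigh them and measure head capsules now for a rough size and instar. Score the treated ones for another two or three days too, as spinosad can kill slowly.

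Then rerun the original doses on second instars, chosen by head width, and weigh a batch of 10 to 20 first. If you want a curve for big larvae, try 1, 3, 10 and 30 times your current top dose to find the range. Setting aside egg masses every couple of days will give you a backup batch next time fieldwork intervenes.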